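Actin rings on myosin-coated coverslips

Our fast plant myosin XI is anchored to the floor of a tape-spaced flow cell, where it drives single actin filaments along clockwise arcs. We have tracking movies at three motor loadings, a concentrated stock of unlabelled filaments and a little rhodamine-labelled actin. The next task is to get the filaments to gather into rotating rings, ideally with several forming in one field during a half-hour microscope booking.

1. Increase motor loading until curvature stops rising, because weakly curved paths may never close. For curvature κ in degrees/µm, expect diameters of roughly 115/κ µm or more.

2. Above all, aim for about 15 filaments/µm², near the onset of collective motion. Extra actin promises more collisions but gives fewer, later rings, apparently because crowding holds filaments in streams aligned by perfusion. Start with 2.4 µM unlabelled F-actin plus a trace of labelled filaments.

3. Bind without ATP, then wash, so that free actin cannot add to the crowd.

4. Check that labelled count ÷ (area × labelled fraction) is near the target, since most filaments are invisible.

5. Add ATP and film for 15–20 minutes in dim light to limit bleaching. Score stationary, clockwise rings after minute ten, because some early ones dissolve.

6. If streams persist, reduce the actin and check the wash, as waiting only partly helps. If filaments circle independently, use more.

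The target rests mainly on one motor, and the lower limit is unknown, so try neighbouring densities whenever motor, filament length or additives change.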